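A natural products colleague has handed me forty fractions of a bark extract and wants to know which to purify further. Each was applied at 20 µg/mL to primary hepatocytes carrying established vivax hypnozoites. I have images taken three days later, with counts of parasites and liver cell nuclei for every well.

The usual choice is whichever fractions leave the fewest parasites, but that can discard an overdosed active. Removing damaged hypnozoites seems to require healthy hepatocytes, so toxic wells may keep their parasites. I will therefore take every fraction that cost roughly 20% or more of the nuclei, regardless of parasite count, and rerun it at 2 and 0.2 µg/mL alongside the clean hits. Purification requires repeatable inhibition with nuclei preserved. Most toxic fractions will probably fail, and only these dilutions can show whether the effect matters for our extracts.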